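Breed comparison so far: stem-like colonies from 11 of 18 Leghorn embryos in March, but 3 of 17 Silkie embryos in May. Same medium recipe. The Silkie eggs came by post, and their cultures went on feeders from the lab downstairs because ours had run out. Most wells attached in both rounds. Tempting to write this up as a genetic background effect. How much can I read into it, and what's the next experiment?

You can't attribute this to breed yet. The gap, 61% versus 18%, is unlikely to be chance alone (Fisher's exact p is about 0.015), but breed changed along with feeders, shipping and month. I'd suspect the feeders first, since cells can attach well to a layer that won't keep them undifferentiated. Transit and egg age come next.

Find out which cell type each lab uses. In FGF2 with WNT inhibitors, chicken blastoderm cells mostly differentiate on primary mouse embryonic fibroblasts (MEFs) but usually form stem-like colonies on the STO line, so a switch to MEFs could explain your whole gap. The ranking may differ with other media or MEF batches, so test it directly.

Run both breeds in the same week with one batch of medium, dividing each blastoderm between your feeders and the downstairs ones at equal density. If halves grow poorly, randomise whole embryos instead. Collect both sets of eggs locally or have both posted, use them within a week of lay, and rest them overnight at about 15°C. Record fertility and stage at dissection, as breeds can differ in stage at lay.

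Aim for 20 to 25 fertile embryos per breed across three deliveries, enough for a gap this large. Score blind, using a fixed endpoint such as NANOG-positive colonies at passage 3.

If both breeds struggle on the borrowed feeders, that's your likely explanation. If Silkies recover on both, suspect May's eggs or reagents. If they lag on both, a breed effect becomes credible, ideally confirmed with a second flock. Should Silkie eggs be scarce, test Leghorns on both feeders first. For now, report the counts as preliminary, with the confounders stated.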